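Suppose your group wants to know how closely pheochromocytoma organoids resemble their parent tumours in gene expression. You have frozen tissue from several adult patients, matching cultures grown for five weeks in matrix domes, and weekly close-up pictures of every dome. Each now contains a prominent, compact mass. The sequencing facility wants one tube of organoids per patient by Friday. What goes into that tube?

Grab that mass, and you may publish an organoid expression profile of something else. Cells within these domes can form a network that contracts into a dense cluster, while organoids arise outside the gel from around week two. Similar markers will not expose the swap. Evidence for this pattern is limited, so scan your entire wells first. Until harvest, pipette medium off gently and check it for organoids. Then collect the medium and rinse the surrounding floor before dissolving the gel. Send the cluster, if you want it sequenced, under its own label.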